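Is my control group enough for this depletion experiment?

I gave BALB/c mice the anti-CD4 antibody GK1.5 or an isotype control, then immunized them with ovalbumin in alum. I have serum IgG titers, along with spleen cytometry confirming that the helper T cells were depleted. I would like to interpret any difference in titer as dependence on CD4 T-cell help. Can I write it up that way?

Yes, compare the titers with your isotype group and make the standard interpretation. Direct removal of B cells would be a competing explanation in rats, because most of their splenic marginal zone B cells display CD4 and could be depleted along with the T cells. You treated BALB/c mice, and mouse marginal zone B cells are CD4-negative, so GK1.5 has no target on them. Since you have already confirmed T-cell depletion, a lower titer supports a requirement for CD4 T-cell help. You need no extra control for that concern.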